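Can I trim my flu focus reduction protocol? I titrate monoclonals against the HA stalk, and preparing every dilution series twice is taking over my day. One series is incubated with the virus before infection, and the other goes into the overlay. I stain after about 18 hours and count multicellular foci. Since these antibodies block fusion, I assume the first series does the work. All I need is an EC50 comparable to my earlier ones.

The usual economy is to keep preincubation and use plain overlay, but that removes antibody during the hours when foci develop. Stalk antibodies can act after entry, stopping an infected cell from seeding a countable cluster. Lose that effect and your EC50 may rise severalfold to more than tenfold.

Try cutting the first series instead. Adsorb virus alone for an hour at 37°C, then swap the inoculum for 0.5% Avicel containing the full final antibody concentration. Stain as before, count clusters of at least five cells, and fit 100 × (1 − treated/untreated counts) against log dose.

This has not been established broadly, so check each monoclonal. Run your present protocol, the overlay-only version and the plain-overlay version together in triplicate, taking the last up to about 100 times your normal EC50. Divide each EC50 by the one from your present protocol. If the overlay-only ratio is within replicate variation of one, switch, and report your timing and cluster cutoff. Don't assume this carries over to attachment blockers, single-cycle assays or counts of individual cells.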